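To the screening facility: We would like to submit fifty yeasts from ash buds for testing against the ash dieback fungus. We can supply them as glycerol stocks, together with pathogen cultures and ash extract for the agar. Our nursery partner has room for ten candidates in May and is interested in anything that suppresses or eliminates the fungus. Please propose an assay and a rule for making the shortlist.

Thank you for the request. You name two outcomes, suppression and elimination, and our standard colony measurement sees only the first. Any readout of growth during treatment has this limit, because it registers how much was built and not how much remains alive.

Among yeasts confronting this fungus, killers often produce quite ordinary colony sizes. The reason may be that lysis sets in after expansion. A top ten based on size would probably omit many of them, and its leader might leave the fungus entirely viable.

We therefore propose coculture followed by a regrowth test, with both counting towards selection. Please send at least two pathogen strains, as a yeast can kill one and barely affect another's survival. Please also send a non-antagonistic isolate, so that we can tell antagonism from the 15–30% reduction that an inactive neighbour can cause.

We will run three plates per pairing and measure inhibition before pathogen-only colonies reach the edge. From each plate we will then move a standard plug of mycelium, taken clear of the yeast, to fresh agar for about two weeks. You will receive inhibition and percentage regrowth separately for each strain, with yeast carryover flagged. Subject to identity and safety checks, shortlist first the yeasts that abolish or greatly reduce regrowth of one strain and inhibit the other above baseline, then complete the ten with other killers and the strongest reversible inhibitors.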